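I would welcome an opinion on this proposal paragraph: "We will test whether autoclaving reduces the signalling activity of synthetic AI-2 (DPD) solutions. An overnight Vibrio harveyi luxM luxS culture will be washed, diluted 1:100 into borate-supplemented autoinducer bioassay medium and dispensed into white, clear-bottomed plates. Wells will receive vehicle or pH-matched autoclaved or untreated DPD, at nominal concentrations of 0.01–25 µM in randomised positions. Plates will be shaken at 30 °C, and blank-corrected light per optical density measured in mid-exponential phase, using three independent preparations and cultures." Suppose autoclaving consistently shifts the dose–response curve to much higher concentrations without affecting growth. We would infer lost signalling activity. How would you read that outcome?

The inference depends on whether autoclaved and untreated DPD differ in some way that alters light output without altering signalling. Acidity is one candidate, because luminescence is sensitive to pH, but the solutions are matched. Heating in glass could also leach boron, which matters because LuxP binds the borated form of AI-2. Supplementing the medium with borate should swamp that difference. Modest water loss would concentrate the sample and move the curve towards lower nominal doses, so it cannot explain the proposed result.

The reporter deserves a look too. Without LuxM, unoccupied LuxN continues to act as a kinase and restrains luminescence, which may narrow the response. However, both curves share that background, and the untreated series shows directly whether the range is adequate. A 1:100 dilution could carry over troublesome light and signal from an AI-2 producer, but these cells cannot make AI-2 and have been washed.

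The strongest alternative is that heating this reactive dicarbonyl creates products that inhibit light production. These would be present in only one series, and normal growth would not entirely exclude them, since luminescence can fall while cells still divide. Their concentration would rise with dose, however, so they would tend to depress the plateau or bend the top of the curve downwards. A similar curve displaced to much higher doses fits a smaller active fraction much better. A receptor antagonist could contribute, but that would still mean the solution has less net signalling activity, which is all the proposal claims.

The outcome can be read, with fairly high confidence, as a loss of signalling activity on autoclaving, and the experiment should go ahead as planned. The shift in half-maximal concentration estimates the size of that loss without identifying its chemistry, and the risk of an assay artefact producing it appears small.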